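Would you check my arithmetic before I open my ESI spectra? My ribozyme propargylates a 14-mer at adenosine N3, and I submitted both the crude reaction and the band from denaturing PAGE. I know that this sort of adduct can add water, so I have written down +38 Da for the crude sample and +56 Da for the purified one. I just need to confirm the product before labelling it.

Keep +38 for the crude sample, but expect +28 for the band. Water addition gives a ring-opened formamide that deformylates during gel purification: 38.016 + 18.011 − 27.995 gives +28.03 Da. This appears essentially complete for propargyl, whereas N3-methyl and N3-allyl adducts convert only partly.

The route is inferred, so check all three masses against unmodified RNA and look for a 10 Da drop after purification. Then verify by a biotin azide click and gel shift, as the aminoimidazole remains reactive. Avoid relying on a digest's 260 nm trace, where it is easily overlooked.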